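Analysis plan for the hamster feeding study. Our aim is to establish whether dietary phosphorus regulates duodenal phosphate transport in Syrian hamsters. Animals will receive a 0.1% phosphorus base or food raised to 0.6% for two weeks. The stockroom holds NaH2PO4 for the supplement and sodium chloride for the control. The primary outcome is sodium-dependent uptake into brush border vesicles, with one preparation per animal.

Because NaH2PO4 alone adds acid that sodium chloride does not, the primary contrast will use pH-matched diets. We will start with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram, adjust supplemented and base diets to pH 7.2 in identical water slurries, and balance both cations. Evidence that acidity reverses the intestinal response is thin and mixed, so we will check with a third, NaH2PO4-only group, also cation-balanced. Increased uptake in that group alone will be attributed to formulation. An increase in both supplemented groups will support an effect of phosphate.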